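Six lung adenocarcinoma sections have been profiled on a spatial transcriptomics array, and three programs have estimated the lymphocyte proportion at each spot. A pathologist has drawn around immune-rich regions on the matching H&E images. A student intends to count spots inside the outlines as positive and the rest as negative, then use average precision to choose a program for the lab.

**1. What does this scoring assume?**

It assumes that the outlines capture every immune-rich region. Pathologists can omit whole dense infiltrates, and a program that finds them is charged with false positives. If half the positive spots are unmarked, even a perfect detector's average precision falls to about 0.5.

**2. What should the student do before ranking?**

Audit the disagreements. For each program and slide, take unmarked spots predicted above the upper quartile plus 1.5 interquartile ranges, and pool them. Add equally many random other spots, plus some outlined ones. Have a second pathologist, blind to group and predictions, grade shuffled, spot-sized crops from 1 (low infiltration) to 3 (high). Test whether candidates exceed random spots with a one-sided rank-sum test.

**3. How should the grades be read?**

Candidates that exceed random spots and resemble outlined ones indicate omissions, while candidates resembling random spots suggest real false positives. Compare scores using the original labels, with reviewed spots corrected at a prespecified grade, and with disputed spots excluded. If the order changes, the choice is unresolved.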